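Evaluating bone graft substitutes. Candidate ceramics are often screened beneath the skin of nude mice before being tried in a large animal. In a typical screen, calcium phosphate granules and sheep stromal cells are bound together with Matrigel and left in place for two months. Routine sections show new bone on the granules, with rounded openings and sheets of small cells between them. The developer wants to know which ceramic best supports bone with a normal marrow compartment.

Test the rounded openings with perilipin and a lipid stain before scoring any as fat. The Matrigel binder can persist for the entire experiment and imitate adipocytes, so a formulation that merely retains binder may appear to support the richest fatty marrow.

Divide each explant on collection. One portion goes into paraffin for perilipin, while the other is frozen to preserve lipid for Oil Red O. Known fatty tissue accompanies both through every treatment. An opening qualifies as an adipocyte when perilipin outlines it and lipid staining agrees. Openings lacking both signals are reported as non-adipocytic, probably remnants of implant material. The evidence for gel mimicry is narrow, so each formulation needs its own staining.

The sheets of cells require separate scrutiny because biomaterials provoke inflammation. Marrow-like tissue shares native marrow's mixed precursors, megakaryocytes and red-cell-filled sinusoids, and it retains progenitors after early neutrophils and macrophages subside. Compare ceramics using only these verified features. Demonstrating a functional stem cell niche additionally requires long-term reconstitution.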